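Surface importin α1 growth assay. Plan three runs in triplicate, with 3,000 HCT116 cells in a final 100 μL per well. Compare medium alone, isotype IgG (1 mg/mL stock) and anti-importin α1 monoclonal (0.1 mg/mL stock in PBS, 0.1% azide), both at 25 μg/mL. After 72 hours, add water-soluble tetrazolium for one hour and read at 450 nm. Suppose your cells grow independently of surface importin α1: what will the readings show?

The two antibodies reach the same final concentration through very different additions. Each well needs 2.5 μg, which takes 2.5 μL of isotype stock but 25 μL of anti-importin α1 stock. A quarter of each test well is therefore antibody buffer.

The first concern is toxicity unrelated to binding. IgG at 25 μg/mL, about 170 nM, is ordinarily harmless, but the preservative is diluted only fourfold, to 0.025% sodium azide or roughly 3.8 mM. Azide inhibits cytochrome c oxidase substantially at around a millimolar and below, and here the exposure lasts for three or so doublings. HCT116 cells can partly compensate through glycolysis, so they need not all die, but growth should slow. Even extending a doubling time of roughly 22 hours to 33 would halve the final cell number. Altered metabolism may also change tetrazolium reduction per cell. The isotype wells cannot control for this, because even if that stock contains 0.1% azide, they receive only about 0.4 mM.

The second concern is that the PBS dilutes nutrients and serum by 25%, compared with 2.5% in the isotype wells. With only 3,000 starting cells, the remaining supply should be largely adequate. This may add a modest reduction, but it is probably much smaller than the azide effect.

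The anti-importin α1 wells should therefore read clearly lower at 450 nm than both controls, with the isotype close to medium alone or slightly below it. This will reproduce across runs and resemble growth inhibition through surface importin α1, although the cells do not depend on it. The remedy is to use azide-free antibodies or exchange both into the same azide-free buffer, then add equal volumes. A control containing 25 μL of PBS with 0.1% azide would reveal the artefact. With the azide removed and buffer matched, all three conditions should read about the same.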